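Yellow pollen on a vigorous, deep red lettuce looks like a promise of seed. Yet plants strongly expressing the pigment reporter RUBY may set almost none by selfing. They seem to be male sterile, possibly from the cost of making pigment.

Fly larvae short of moulting hormone offer a similar false promise. Extra cholesterol can carry them through one moult, probably using leftover enzyme activity, and then they stall. In both of today's readings, a real sign of progress gets credited with a finish that never comes.

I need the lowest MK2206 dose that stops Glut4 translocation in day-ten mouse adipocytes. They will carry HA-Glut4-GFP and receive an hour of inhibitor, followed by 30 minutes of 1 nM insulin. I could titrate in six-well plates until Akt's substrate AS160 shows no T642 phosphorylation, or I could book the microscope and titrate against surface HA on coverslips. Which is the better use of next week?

The first option judges a process partway along, where things can look active although a later requirement has failed. The surviving band would be my yellow pollen or first moult, and Glut4 at the membrane my seed or completed development. I would credit inhibited cells with a response that they had lost, and keep adding drug, inviting off-target effects. Only the logic carries over, since the reason for the mismatch in adipocytes is unsettled.

I'll book the microscope. MK2206 can eliminate translocation despite substantial remaining T642 phosphorylation, though not every lab finds this, so I'll run a blot alongside to see whether we do. The series will be vehicle plus half-log steps from 0.01 to 10 µM, each with and without insulin, stained without permeabilizing. I'll accept the first dose that cuts the insulin-induced rise in HA/GFP to under 10% of that with vehicle, probably about 1 µM, provided that cells expressing resistant Akt2-W80A respond normally at that dose.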